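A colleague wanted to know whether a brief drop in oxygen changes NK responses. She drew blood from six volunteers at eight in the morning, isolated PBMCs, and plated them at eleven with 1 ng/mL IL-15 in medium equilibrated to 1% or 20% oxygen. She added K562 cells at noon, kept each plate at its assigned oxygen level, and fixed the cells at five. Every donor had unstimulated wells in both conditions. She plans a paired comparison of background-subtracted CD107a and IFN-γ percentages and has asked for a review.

Go ahead with the paired comparison, and read any difference as an effect of acute low oxygen on these responses.

The reason to hesitate over such a comparison would be a control that had changed during culture. When PBMCs spend about a week in low-dose IL-15, NK cells at 20% oxygen proliferate while those at 1% barely do. Cytokine output falls with successive divisions, which probably explains why suppression seen on day 3 can look like an IFN-γ advantage for hypoxia by day 7. In that setting, the harvest day needs careful choice and a division dye is worthwhile.

Her cells were fixed six hours after plating. Resting blood NK cells need days in IL-15 before they divide appreciably, so the two arms cannot have drifted apart in division history. A tracking dye or an extra harvest would add nothing to her question.

She should subtract each unstimulated value from its matching stimulated value, compare oxygen levels within donors, and show both arms. Her conclusion will apply to degranulation and IFN-γ production during short exposure.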